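Rapid, early retinal loss is unexpected in rd6 mice, whose retinas degenerate slowly. A colony can, however, conceal a second mutation, rd10, that routine genotyping misses. Offspring with two copies deteriorate quickly, and rd6 gets the blame.

A favourite laboratory strain of group B Streptococcus lacks a DNA-methylating system common in its lineage, and so understates the lineage's expression of the gene nanR. Each stock passes for typical while differing in a function nobody checked.

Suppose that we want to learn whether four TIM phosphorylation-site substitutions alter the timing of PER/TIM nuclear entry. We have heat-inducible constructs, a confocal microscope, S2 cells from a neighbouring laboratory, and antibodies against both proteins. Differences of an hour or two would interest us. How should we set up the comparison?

The borrowed cells are our unexamined stock. A hidden defect could pass for TIM's behaviour, as rd10 passes for rd6, and missing machinery could understate normal performance, as in the bacterium. All four variants might look equally slow.

PER/TIM entry needs importin α1, which appears scarce in some S2 sublines, though apparently sufficient for normal period in flies. First test wild-type proteins with constitutive full-length importin α1 or empty vector. Induce at 37°C for 30 minutes, then fix hourly from zero to four hours, and at six and eight. If importin advances or increases entry, compare the variants with a fixed supplement, retaining unsupplemented wells because excess might hide a subtle defect.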